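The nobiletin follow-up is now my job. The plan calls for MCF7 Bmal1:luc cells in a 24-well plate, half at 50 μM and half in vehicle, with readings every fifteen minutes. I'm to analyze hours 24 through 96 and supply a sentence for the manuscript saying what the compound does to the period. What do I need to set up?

That sentence could depend on which function I call. With these cells and this dose, troughs and rising crossings can say shorter, falling crossings longer, and peaks and cosine fitting nothing significant. One small p-value won't protect me.

So I need all five estimates. I'll subtract a 24-hour moving average, apply 3-hour smoothing, fit the damped cosine and average the intervals for each of the four markers. I'll test treated minus vehicle separately for each, with 10,000 permutations and a threshold of 0.01 to allow for five tests.

Before interpreting those, I'll run an FFT rhythmicity test at p < 0.05 on exponentially de-trended raw traces and tabulate passes by group, vehicle included. Markers might be following noise in barely rhythmic controls, or the waveform might change between cycles. Neither explanation is established, so I won't write either as the reason.

If significant effects oppose each other, I'll repeat on passing wells and show both analyses, calling any agreement tentative. If opposition survives, or either group lacks a dependable rhythm, my sentence will be "The effect on period was unresolved," and I'll try Per2:luc next.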